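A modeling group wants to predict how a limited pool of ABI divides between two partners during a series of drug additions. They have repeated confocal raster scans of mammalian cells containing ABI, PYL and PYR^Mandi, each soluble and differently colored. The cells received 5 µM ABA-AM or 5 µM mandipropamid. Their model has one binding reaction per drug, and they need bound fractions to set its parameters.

Fluctuations in these scans arise as molecules diffuse through the focus, and two colors fluctuate together when their proteins travel in one complex. Raster spectral image correlation spectroscopy extracts this shared signal.

Let Ni and Nj be the mean numbers of each protein in the focus, and Nij the number of complexes. Apart from a common geometric factor, the autocorrelation amplitudes are Gi = 1/Ni and Gj = 1/Nj, and the cross-correlation amplitude is Gij = Nij/(NiNj). Thus Gij/Gi = Nij/Nj, and Q = max(Gij/Gi, Gij/Gj) ideally equals the bound fraction of the scarcer partner. Calculate it in cells whose three intensities span at most threefold.

Real complexes diffuse, so even a small cross-correlation should fit a diffusion model meaningfully. Set it to zero when noise defeats the fit. Background and imperfect fluorophores shift the scale, so use same-day unlinked and tandem controls to obtain E = (Q − Q_unlinked)/(Q_tandem − Q_unlinked).

The crucial question is which complexes exist. One reaction per drug assumes that PYR^Mandi ignores its parent receptor's ligand. In fact, 5 µM ABA-AM weakly induces PYR^Mandi–ABI binding despite competition from PYL, so the model would misplace that ABI. Mandipropamid produces no detectable PYL–ABI. Measure all four combinations, and expect three nonzero terms.

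In a simple saturation picture, binding follows L/(K + L), where L is the dose and K the half-maximal dose. Reducing L costs a weak responder with large K proportionally more. Therefore titrate ABA-AM downward, expecting the extra term to fall below 0.1 near 200 nM. Choose a dose that preserves enough intended binding, retain any leak that matters to the prediction, and fit each drug's efficiency separately.

The mechanism is unproven and the dose evidence is confined to COS-7 cells. Check the predictions with separately anchored receptors, measuring ABI colocalization at baseline and after 200 nM ABA-AM, 20 µM of the antagonist PANMe, and 200 nM mandipropamid in turn.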